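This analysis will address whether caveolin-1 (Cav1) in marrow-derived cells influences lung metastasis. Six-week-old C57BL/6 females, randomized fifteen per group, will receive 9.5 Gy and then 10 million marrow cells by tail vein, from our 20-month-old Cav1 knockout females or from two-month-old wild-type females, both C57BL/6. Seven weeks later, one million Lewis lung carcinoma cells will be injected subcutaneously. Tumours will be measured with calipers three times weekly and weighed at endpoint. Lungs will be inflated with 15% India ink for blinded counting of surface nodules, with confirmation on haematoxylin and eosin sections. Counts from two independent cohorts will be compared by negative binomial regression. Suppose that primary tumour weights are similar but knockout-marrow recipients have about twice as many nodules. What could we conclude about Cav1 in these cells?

My first thought is whether the two marrows would repopulate equally. Ten million cells contain roughly several hundred stem cells or more, whereas a few hundred thousand marrow cells can rescue an irradiated mouse. That is a margin of perhaps thirtyfold or more, so even a severalfold homing defect should not leave the marrow empty. Neutrophils and monocytes turn over in days and recover within about three to four weeks, comfortably inside seven. I doubt that simple graft failure would explain the result, and blood counts would check it.

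But what are those stem cells producing? The knockout donors are 20 months old and the wild-type donors are two months old, so genotype and age change together. Old stem cells retain their myeloid bias and poor lymphoid output in young hosts, and giving more cells does not correct that. T cells need roughly eight to twelve weeks to recover even from young marrow, so the tumour arrives while any lag still matters. More suppressive myeloid cells and weaker lymphocyte surveillance could plausibly double lung colonization. Similar primary weights do not exclude this, because a million injected cells can overwhelm defences that still control scattered cells in the lung. A second cohort would simply repeat the confounding.

I could conclude that old knockout marrow yields more metastases than young wild-type marrow, but I could not attribute that to Cav1. I would repeat the transplant with age-matched donors, ideally littermates, or use both genotypes at both ages to separate the effects.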